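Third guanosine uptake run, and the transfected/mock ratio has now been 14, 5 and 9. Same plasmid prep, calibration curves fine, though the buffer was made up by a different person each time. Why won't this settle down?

Most likely the ratio is magnifying small changes in a low mock value. With transfected uptake fixed at 140, mocks of 10, 28 and 16 would give almost exactly your results. Plot the two groups separately, per mg protein, to see which is moving.

1. If mock varies, suspect residual wash liquid or endogenous uptake. Use three rapid, ice-cold washes and subtract a time-zero blank. Labelled guanosine removes interference from the cells' own pool. If you're studying a CNT, 10 µM dipyridamole blocks equilibrative uptake, but with unlabelled uridine by LC-MS it can raise the control signal, possibly by trapping the cells' own pool. Guanosine may differ, so first compare ratios with dipyridamole, 50 nM nitrobenzylthioinosine and no inhibitor, each with substrate-free blanks.

2. If transfected uptake varies, suspect transfection efficiency, which fluctuates even with one plasmid prep. Fix the seeding density, passage range and time after transfection, and include a GFP well.

3. If the changes follow the buffer, check sodium content, pH and temperature. Guanosine also dissolves poorly, so check the stock for crystals and measure each dosing solution. Testing any leftover buffers side by side on one transfection will settle this quickly.

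For the next run, have one person make enough buffer for the series, and keep uptake short and linear, starting at about a minute. Report transfected minus mock as your main result, and express treatments relative to each day's control. All three runs show clear transport, so if absolute rates still wander and you need them tighter, move to a stable line.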